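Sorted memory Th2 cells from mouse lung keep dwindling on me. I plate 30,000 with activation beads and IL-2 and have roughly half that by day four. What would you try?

I'd add IL-7 at 10 ng/mL and shorten the stimulation, since activation-induced death is the likeliest problem. Use one bead per two cells, remove them at 24 to 48 hours, and keep IL-2 around 50 U/mL. Use round-bottom wells and medium containing 50 µM 2-mercaptoethanol.

Digestion and sorting damage is the next suspect. Run a cytokine-only well alongside and check viability the next morning and on day three. Early death in both calls for a gentler digest, a 100 µm nozzle and an overnight rest in IL-7. Losses only with beads point to stimulation, in which case try IL-2 and IL-7 with 10 ng/mL IL-33 instead.

Pipette thoroughly before using the magnet, because some missing cells may simply be stuck to the beads.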